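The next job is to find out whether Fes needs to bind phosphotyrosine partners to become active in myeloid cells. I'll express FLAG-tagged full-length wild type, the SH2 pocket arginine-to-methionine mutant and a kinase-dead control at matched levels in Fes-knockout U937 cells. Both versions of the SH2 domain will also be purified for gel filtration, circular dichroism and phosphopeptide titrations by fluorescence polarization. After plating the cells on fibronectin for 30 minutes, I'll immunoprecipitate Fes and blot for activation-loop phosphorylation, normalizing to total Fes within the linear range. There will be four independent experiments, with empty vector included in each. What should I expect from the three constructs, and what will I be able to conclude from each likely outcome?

I expect a clear activation-loop signal from wild type, little from kinase-dead and none from empty vector. Any substantial kinase-dead signal would mean another kinase, perhaps of the Src family, reaches the site, so the blot would not simply report Fes activity. My guess is that the pocket mutant will be low, though I am much less sure of that.

The substitution should weaken micromolar binding by around a hundredfold, so residual binding is unlikely to sustain recruitment unless partners are tightly clustered. Matched expression and linear normalization cover abundance, while gel filtration and circular dichroism should catch gross misfolding. With perhaps 25% scatter, four experiments should resolve a halving but not a 20% drop.

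The harder problem is that the Fes SH2 domain also packs against the kinase lobe and supports its active conformation. Losing only 1.4 kcal/mol there would shift that equilibrium tenfold, whereas an isolated domain with 5 kcal/mol of stability could lose as much and remain over 99% folded. I could therefore see normal spectra, no peptide binding and low cellular phosphorylation even if partners were irrelevant. The pocket is distinct from that contact, so this may not happen, but none of my measurements would reveal it.

I'll keep the design and add one comparison, measuring initial kinase rates of the three full-length proteins after stringent FLAG purification, dephosphorylation and phosphatase removal, using a substrate with no SH2 docking site. If the mutant matches wild type there but is low in cells, I can conclude that phosphotyrosine binding very probably promotes activation in U937 cells on fibronectin, and is required if the signal falls to kinase-dead levels. If it is low in both, I cannot separate lost binding from an intrinsic defect. If it is normal in cells despite losing peptide binding, and kinase-dead is blank, the pocket is largely dispensable under these conditions.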